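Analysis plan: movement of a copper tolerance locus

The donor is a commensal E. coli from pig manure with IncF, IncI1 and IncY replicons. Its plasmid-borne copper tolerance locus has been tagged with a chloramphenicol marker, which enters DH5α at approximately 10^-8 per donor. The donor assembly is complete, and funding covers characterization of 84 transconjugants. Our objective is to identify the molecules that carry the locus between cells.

Four donor cultures will each be mated with counterselectable DH5α, HB101 and E. coli C. We will type 28 colonies per recipient for the locus and all replicons, because rare transfer can yield different products even in two recA⁻ strains. Since support for this effect is limited and inconsistent, we will test it by tabulating recipients separately, adding a fourth if they disagree. Each product will be transformed into one plasmid-free host and re-mated into both a shared recipient and its original one. Sharply increased transfer will suggest that rearrangement limited the initial mating.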